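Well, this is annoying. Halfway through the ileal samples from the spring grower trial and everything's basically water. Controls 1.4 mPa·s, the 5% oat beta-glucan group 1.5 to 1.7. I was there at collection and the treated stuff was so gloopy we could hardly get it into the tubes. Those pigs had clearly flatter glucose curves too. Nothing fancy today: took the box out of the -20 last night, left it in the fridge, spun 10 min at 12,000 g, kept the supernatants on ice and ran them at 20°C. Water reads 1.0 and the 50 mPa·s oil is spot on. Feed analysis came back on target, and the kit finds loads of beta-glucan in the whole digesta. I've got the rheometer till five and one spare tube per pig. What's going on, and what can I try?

My best bet is that freezing has hidden the viscosity, probably by aggregating the beta-glucan so that a cold thaw doesn't redissolve it. Heat part of today's supernatants, capped, at 80°C for 10 minutes, mix, cool and reread at 20°C. Heat the controls too, since they also rise a little.

Alternatively, microbial and feed enzymes chopped it up during the overnight thaw. A few cuts destroy viscosity while the kit still counts the fragments.

If the supernatants stay thin, keep the spares frozen, apart from one or two treated ones, and try this:

- Resuspend one of today's pellets in its supernatant, boil and respin. A big recovery suggests you spun aggregates out, but include a control pig because heat also dissolves starch.
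- Split those spares frozen. Heat one piece straight away in a capped tube in boiling water for 10 to 15 minutes, then cool, spin and read. Thaw another quickly, spin cold and read immediately, then again after an hour at 37°C. A falling reading points to enzymes.
- If you have beta-glucan solution, add raw or boiled supernatant. Thinning with only the raw one confirms enzyme activity without costing a spare.

If any preparation restores viscosity, use it for every pig and report unheated readings too, since heated values may differ from those in the gut. If none does, save the spares for molecular weight by size exclusion, and read fresh at collection next time. Don't let five o'clock rush you into thawing them all, or treat today's numbers as evidence against your glucose result.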